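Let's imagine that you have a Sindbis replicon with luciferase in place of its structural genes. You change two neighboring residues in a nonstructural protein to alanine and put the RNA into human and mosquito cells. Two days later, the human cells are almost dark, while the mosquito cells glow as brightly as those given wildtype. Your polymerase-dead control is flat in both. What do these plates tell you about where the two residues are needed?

The quick answer, "only in human cells," credits the mutant with light that it may never have made. Luciferase reports on any genome that gets copied. The polymerase makes mistakes, and a rare copy that regains wildtype sequence can take over in two or three days without leaving its cell. If that happens in just one host, a shared requirement looks host-specific. Your dead control can't warn you, and a repeat may simply replay the selection.

So, above all, sequence what is in those mosquito cells. Save some input transcript, and harvest RNA with your readings at 4, 12, 24, 48 and 72 hours. Destroy the template DNA and run RT-PCR across the mutations, including a tube without reverse transcriptase. Sequence the input and everything that glowed.

Now open the chromatograms, because the base caller hides mixtures. At each altered position, the wildtype fraction is the wildtype peak height over the summed heights. You may miss anything under 10 to 20 percent. Check also that replicon RNA is well above the dead control. If it isn't, you may be reading leftovers, so use later samples or the negative strand.

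Does the fraction rise? Then the substitutions hurt in mosquito cells too. Score that as reversion, and don't use those readings as mutant fitness. Start again from a fresh, verified clone, since a trace of contaminating wildtype looks the same, especially when reverting takes several base changes.

Does the mutation hold? Then sequence overlapping pieces of the whole replicon for compensatory changes. You can say "tolerated" once the sequence is stable and early kinetics match wildtype. Even so, compare wildtype amplification in both lines, because a poorer host can push a general defect below detection.

The evidence for takeover is thin, doesn't fully exclude contamination, and doesn't tell us how often it happens or why hosts differ, so let your own traces decide. And if a mutant is dark everywhere, skip all this and test protein stability.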